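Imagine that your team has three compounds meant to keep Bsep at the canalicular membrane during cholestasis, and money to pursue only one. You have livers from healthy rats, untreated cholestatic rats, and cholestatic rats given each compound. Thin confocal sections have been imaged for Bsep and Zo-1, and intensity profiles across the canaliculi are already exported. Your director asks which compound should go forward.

Your recommendation rests on how well you separate healthy from cholestatic liver, because partial protection falls inside that gap. Score the canalicular center, or the fraction inside the canaliculus, and you blur the gap. A useful compound may then look inactive. Why? We suspect, without direct proof, that it is because a thin slice sometimes meets microvilli and sometimes only lumen.

So ignore the center and let the junctions show you the membrane. Choose profiles by Zo-1 alone, looking for two resolved peaks within 15% in height, flat tails, and a trough under 20% of the lower peak. Center a 0.5 µm window on each peak and call their summed Bsep M. The next 0.5 µm outward on both sides gives N. A 1 µm window deeper in each cell gives F. Compute M/(N + F), and average it for each animal.

Before ranking anything, make sure the healthy animals agree and untreated cholestasis lowers the score. Then favor the compound that brings it closest to healthy. If variation between rats swamps the differences, tell your director that these images cannot pick a winner.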